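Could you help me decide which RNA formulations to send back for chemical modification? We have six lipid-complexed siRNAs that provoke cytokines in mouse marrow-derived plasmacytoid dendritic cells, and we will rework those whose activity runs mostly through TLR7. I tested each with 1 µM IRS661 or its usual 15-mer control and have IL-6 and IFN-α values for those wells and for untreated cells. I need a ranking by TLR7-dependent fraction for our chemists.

Your ranking needs a new reference first. The usual 15-mer can induce IL-6 and IFN-α in these cells by itself and can add to RNA-driven IL-6. Dividing by that inflated response credits TLR7 blockade with removing cytokine that the control caused. Weakly stimulating formulations could be distorted most, which would change the order. Untreated cells cannot correct this because they never received the oligo.

1. Obtain a scramble of IRS661 that is 20 nucleotides long, fully phosphorothioated and identical in base composition. It should lack the 5′ inhibitory motif and introduce no CpGs or guanine runs. Buy a previously tested one, or screen two.
2. Set up vehicle, 1 µM scramble and 1 µM IRS661. Give each treatment medium alone, lipid alone and each complexed siRNA.
3. Assay both cytokines throughout. Agonist-driven IFN-α can look normal even when a control is stimulating the cells.
4. Keep a scramble only if it leaves RNA-free wells at baseline and matches vehicle with RNA. Across independent cultures, its stimulated ratio to vehicle should be near one, with uncertainty well below the differences you want to rank. Replace it if it stimulates. If it inhibits, lower both oligos together. Any dose increase needs fresh validation, since the backbone can suppress TLR7 responses at several micromolar.
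5. Subtract the unstimulated vehicle baseline from each reading. For each formulation and cytokine, calculate 1 − (IRS661 response / vehicle response).
6. Recalculate with the scramble response as the denominator. Rank the formulations once the two estimates agree, and treat differences within experimental uncertainty as ties.

Evidence for the 15-mer's activity comes from one laboratory, and scrambles have had little testing. Including your old control on the new plates will show how far you can trust the existing numbers.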